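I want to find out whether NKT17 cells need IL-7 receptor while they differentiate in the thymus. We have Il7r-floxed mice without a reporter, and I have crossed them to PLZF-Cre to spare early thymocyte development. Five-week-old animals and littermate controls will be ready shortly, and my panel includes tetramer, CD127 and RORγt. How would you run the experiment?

The natural first move is to count NKT17 cells and treat every Cre-positive mouse as receptor-deficient from selection onward. However, this driver can act late and miss cells, so normal counts might simply reflect differentiation while CD127 was still present. I cannot predict the timing for your allele, so begin with a pilot.

Sort each of stages 0 to 3 into CD127-high and CD127-low fractions and quantify excision by PCR. For fractions that are mostly deleted, express background-subtracted CD127 intensity as a proportion of the background-subtracted value in same-stage littermate cells. This is your key result, because the cross tests your hypothesis only if most precursors lose receptor before becoming NKT17 cells.

Note whether deletion becomes commoner with maturity, suggesting tolerance, or rarer, suggesting selection for escapees. Add IL-7-induced phospho-STAT5 to assess remaining function.

Germline Il7r loss blocks development too early for a clean comparison, so validate CD4-Cre, bearing in mind its effects on regulatory and conventional T cells. Rapid receptor turnover or a continuing need in mature cells could still give you a strong PLZF-Cre phenotype.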